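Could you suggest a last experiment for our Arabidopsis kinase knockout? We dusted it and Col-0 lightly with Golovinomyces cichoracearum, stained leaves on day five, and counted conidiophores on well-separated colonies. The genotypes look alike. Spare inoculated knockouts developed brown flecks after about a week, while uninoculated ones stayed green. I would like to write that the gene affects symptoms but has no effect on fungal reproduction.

Hold that claim until you have tried a heavy inoculation with a later harvest. Mildew needs living tissue, and you counted before any had died. Light inoculation can also delay and weaken necrosis, so a resistant knockout could look susceptible.

1. Inoculate three-week-old plants of both genotypes together at about 100 conidia/mm², checking deposition on agar-coated coverslips. Keep uninoculated controls.
2. On day seven, stain at least ten leaves per genotype, each from a different plant, with trypan blue. Flecks should precede harvest by about three days, so move the date if necessary.
3. Count mature conidiophores in five random 0.16 mm² fields per leaf, including dead and empty fields.
4. Colonies will have merged, so divide each leaf's total by 0.8 mm². Use plants as replicates and repeat the inoculation independently.

Run a set at 1 conidium/mm² alongside, measuring hyphae through day four and conidiophores per colony on day five. Normal early growth with reduced late sporulation suggests late-acting resistance, without proving that the flecks cause it. These settings rest on limited evidence, so pilot them first.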